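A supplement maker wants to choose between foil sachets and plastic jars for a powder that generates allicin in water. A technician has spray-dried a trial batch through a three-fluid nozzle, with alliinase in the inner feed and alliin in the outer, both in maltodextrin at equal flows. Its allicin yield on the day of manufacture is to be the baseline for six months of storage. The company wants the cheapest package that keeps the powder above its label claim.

**What should change before storage begins?** Remake the powder with alliin inside and alliinase outside. The present arrangement can forfeit over a fifth of the yield, which no package restores.

**Why does sheltering the enzyme backfire?** Mild drying in maltodextrin barely harms it, so early reaction matters more. Alliin probably migrates into the slowly drying core and meets enzyme that is still working.

**How can the new baseline be verified?** Evidence for this arrangement is narrow, so compare it with separately dried ingredients blended at identical loadings. Allicin yields should agree an hour after dissolution.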